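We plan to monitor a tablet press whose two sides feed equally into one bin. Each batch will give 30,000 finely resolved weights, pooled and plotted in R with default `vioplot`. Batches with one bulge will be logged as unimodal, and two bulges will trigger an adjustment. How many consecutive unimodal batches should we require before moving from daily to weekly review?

Before counting passes, consider that each is a judgement from a smoothed curve. If smoothing joins adjacent peaks, it does so systematically, and repetition just reproduces the error.

The two sides of your press could drift about 2.5 within-side SD apart, making the weights truly bimodal, and default `vioplot` could still draw one bulge from 30,000 tablets. Excess smoothing is probably responsible. You would relax your review while the fault persisted.

No run of single bulges earns the entry "unimodal", so change the criterion first. Apply `diptest::dip.test` to every batch and inspect it with `DataVisualizations::MDplot`. Simulate batches of 30,000 with offsets of zero and of 2 to 3 SD, about 100 times each, to find your false alarm and detection rates. Set the schedule from those rates, and log passes as "no evidence of multimodality". If offsets below 2 SD matter, weigh the sides separately, since those give only one mode.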